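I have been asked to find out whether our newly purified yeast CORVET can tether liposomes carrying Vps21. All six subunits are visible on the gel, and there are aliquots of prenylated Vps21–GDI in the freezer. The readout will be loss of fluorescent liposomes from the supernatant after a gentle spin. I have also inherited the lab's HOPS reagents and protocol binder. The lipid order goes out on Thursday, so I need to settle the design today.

The natural first move would be to copy the vacuole-mimic liposomes from the HOPS binder. But those recipes carry 1–2 mol% PI3P, and CORVET needs about 10 mol% to tether efficiently. HOPS tolerates many compositions once its Rab is present. CORVET depends on the lipids too, so I could end up discarding a good preparation.

I must therefore order five to ten times more PI3P and make room for it by reducing PC. I cannot economize on the rest, because high PI3P will not rescue plain dilinoleoyl PC/PE or a palmitoyl-oleoyl version of the full mixture.

1. I will mix, in mol%, 37.6 PC, 18 PE, 4.4 PS and 2 PA, all dilinoleoyl, with 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE, and extrude the liposomes to 100 nm.
2. I will load one Vps21, as its GDI complex, per 1,000 lipids, using 1 mM GTP and 20 mM EDTA for 30 minutes at 30 °C. Then I will add 25 mM magnesium chloride.
3. I will incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C, alongside buffer-only and Rab-free tubes.
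4. I will read fluorescence, spin at 2,500 × g for 5 minutes and read the supernatant. My tethered fraction is 1 − (reading after / reading before).

If the signal is weak, I will check the lipids before repurifying anything. HOPS with Ypt7 can tell me that the assay works, but says nothing about whether these membranes suit CORVET.

The evidence for 10 mol% is thin, so I regard it as a working level that could move with curvature, Rab density or protein concentration. If the budget stretches, I will also make 2 and 6 mol% batches, with PC at 47.6 minus the PI3P percentage.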